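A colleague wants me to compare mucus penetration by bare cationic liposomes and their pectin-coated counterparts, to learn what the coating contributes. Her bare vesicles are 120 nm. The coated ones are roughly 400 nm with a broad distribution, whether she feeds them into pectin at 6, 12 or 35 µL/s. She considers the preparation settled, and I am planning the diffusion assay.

I could end up blaming pectin for slow diffusion caused by clumps. Her feeds may all aggregate equally, probably as already negative vesicles catch positive latecomers. Before any mucus work, I'll compare replicates made slowly, at about 250 µL/s and by one fast injection into vigorously stirred excess pectin. The benefit is unproven for this polymer, so I'll judge size and polydispersity against the bare vesicles. If clumps remain, I'll try both less and more pectin, since extra isn't always helpful. The reproducibly smallest, most uniform preparation goes into the assay.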